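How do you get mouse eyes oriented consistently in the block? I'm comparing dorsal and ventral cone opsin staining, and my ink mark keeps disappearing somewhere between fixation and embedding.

Replace the ink with a cut, which survives every solution.

1. After euthanasia and before enucleating, touch a cautery or hot needle to the dorsal edge of the cornea.
2. Fix for ten minutes, then cut through the burn a short way into the sclera and retina before removing the cornea and lens. Keep left and right eyes separate.
3. After full fixation and sucrose, embed under a dissecting microscope with the cup facing sideways and the notch toward a labeled wall. The dorsoventral axis should lie parallel to the cutting face.
4. Compare sections passing through the optic nerve head.

For eyes already embedded, S-opsin is strongest ventrally, but using that would be circular in your comparison, so keep those for antibody trials.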